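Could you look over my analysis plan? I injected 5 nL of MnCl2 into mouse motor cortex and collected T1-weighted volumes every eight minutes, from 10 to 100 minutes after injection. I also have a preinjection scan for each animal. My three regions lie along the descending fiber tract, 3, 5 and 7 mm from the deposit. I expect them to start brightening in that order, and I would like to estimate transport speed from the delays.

Your expected order is sound, and you can use distance as planned.

Distance becomes misleading when scans come long after arrival and the small deposit is running out. Between 6 and 24 h after a cingulate injection, for instance, the far locus coeruleus fades while the nearer globus pallidus and substantia nigra gain, possibly through relays. Your series ends at 100 minutes, so you are watching the first arrival along one tract while the source is still loaded.

At roughly 5 mm/h, the front would reach your regions at about 36, 60 and 84 minutes. That speed comes from optic nerve, so treat those times as approximate.

Align and intensity-normalize the volumes, then express each region relative to its preinjection value. Define onset the same way everywhere, for example as the first of two consecutive frames above baseline noise. For each mouse, regress onset time on distance along the tract and take the reciprocal of the slope as the apparent speed. Then summarize those speeds across animals.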